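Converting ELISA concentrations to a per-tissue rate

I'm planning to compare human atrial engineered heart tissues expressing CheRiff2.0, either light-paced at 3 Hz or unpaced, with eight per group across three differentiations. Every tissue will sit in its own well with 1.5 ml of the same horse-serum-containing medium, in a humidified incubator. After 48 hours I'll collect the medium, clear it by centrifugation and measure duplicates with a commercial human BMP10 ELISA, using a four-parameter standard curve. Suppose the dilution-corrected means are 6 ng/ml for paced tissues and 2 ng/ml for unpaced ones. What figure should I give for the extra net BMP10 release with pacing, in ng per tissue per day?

Your conversion needs the concentration difference, the medium volume and the collection time. The difference is 4 ng/ml, which in 1.5 ml gives 6 ng per tissue over two days.

Horse serum could contribute BMP10 or something else that the antibodies recognise. However, both groups receive the same medium, so that background cancels on subtraction. If it contributed 1 ng/ml, for example, the corrected values would be 5 and 1, still 4 apart. A medium-only blank would matter for each group's absolute release or the fold change, but you don't need it for this difference.

Evaporation could concentrate the samples, but in a humidified incubator over 48 hours it should be roughly a few percent, far too little to alter the figure materially. Any BMP10 taken up or degraded during collection is already covered by your word "net".

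Report an extra net release of 3 ng BMP10 per tissue per day with pacing, calculated as (6 − 2) ng/ml × 1.5 ml ÷ 2 days and averaged over the 48-hour collection.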